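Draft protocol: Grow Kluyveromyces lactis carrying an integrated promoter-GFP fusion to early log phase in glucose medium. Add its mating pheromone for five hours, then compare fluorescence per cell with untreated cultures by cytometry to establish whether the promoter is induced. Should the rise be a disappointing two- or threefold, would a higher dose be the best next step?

Comments: The readout depends on machinery that the treatment may alter, so brightness could change without regulation. Similarly, gut microbes may brighten intestinal organoids by increasing dye activation, mimicking weaker dye export. Here, extra protein accumulation could pass for transcription.

In sensitized Saccharomyces cerevisiae, even without Far1, pheromone boosts reporters about three- to fourfold regardless of promoter. That boost requires Ste12 and grows with dose, so more pheromone would settle nothing. Check whether K. lactis does likewise:

1. Treat two constitutive reporters, matched for locus, and a reporter-free strain alongside.
2. Subtract autofluorescence and divide by side scatter.
3. Verify that the controls' normalized fold changes approach one.
4. If your promoter clearly exceeds them, confirm by measuring mRNA.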